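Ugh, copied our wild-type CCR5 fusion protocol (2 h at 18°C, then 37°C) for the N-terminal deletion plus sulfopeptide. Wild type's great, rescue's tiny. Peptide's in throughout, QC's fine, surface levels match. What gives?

My best bet is that 18°C is too cold for the rescued receptor to engage. Wild type gets a head start during the hold, but the deletion engages slowly and needs the warmest hold that still prevents fusion. Try two hours at about 27°C, then two at 37°C, and leave wild type at 18°C. Keep peptide in from mixing, since the slow step seems to need it bound.

In order, I'd consider these causes:

1. The complex isn't forming during the hold. The best temperature may vary with Env, so try 23, 25 and 27°C, then lengthen the hold until rescue plateaus. Saturating gp41 inhibitor added just before warming should leave no dye mixing.
2. You're reading too early. Rescue can be much slower, so follow it for up to four hours at 37°C.
3. The peptide is below saturation. Titrate from 25 to 200 µM, and keep it in the warming medium.
4. Env is inactivating while it waits on CD4. That's probably more of a problem at 37°C, so shorten or drop the hold only if no-hold wells do better.

The quickest test is to compare no hold, 18°C and 27°C on both lines, reading one and three hours after warming. Wild type may fuse during the 27°C hold. Improved rescue mainly at 27°C points to assembly, late catch-up to slow kinetics, and best fusion without a hold to inactivation during it. Include no-peptide wells, and add maraviroc at warming to a duplicate set, since resistance shows that CCR5 was already engaged.

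If everything stays low even with more peptide, rescue may simply be inefficient with this Env. Try higher receptor expression or another R5 Env, and use a luciferase readout for sensitivity.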